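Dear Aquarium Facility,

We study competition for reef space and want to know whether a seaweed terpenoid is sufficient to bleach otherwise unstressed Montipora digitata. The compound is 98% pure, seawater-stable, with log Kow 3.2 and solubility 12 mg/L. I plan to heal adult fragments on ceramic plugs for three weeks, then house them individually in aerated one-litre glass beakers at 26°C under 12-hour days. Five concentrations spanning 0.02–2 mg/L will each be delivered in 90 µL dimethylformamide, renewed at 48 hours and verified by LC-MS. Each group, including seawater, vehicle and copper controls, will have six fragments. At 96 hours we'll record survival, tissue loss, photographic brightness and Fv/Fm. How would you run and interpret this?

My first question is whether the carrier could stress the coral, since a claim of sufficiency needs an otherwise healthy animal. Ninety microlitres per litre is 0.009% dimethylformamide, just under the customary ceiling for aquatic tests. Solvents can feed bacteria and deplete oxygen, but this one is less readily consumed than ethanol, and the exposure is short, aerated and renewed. Direct stress on the animal is harder to exclude, because that ceiling is no guarantee for this species. Could a stressed vehicle group still pass all four measurements? Survival and tissue loss register severe injury, while brightness and Fv/Fm mainly describe the symbionts. Polyps could be retracted or ejecting digestive filaments with all four unchanged. Since every treated fragment also receives about 85 mg/L of solvent, any bleaching might be the response of an already stressed coral. I cannot say that the two would interact, but clean vehicle results would not rule it out.

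Is a carrier needed at all? The top dose is only a sixth of the solubility, and the compound is stable enough for prolonged stirring.

I would therefore drop the dimethylformamide. Stir excess terpenoid in seawater in glass for 48 hours, let it settle, and dilute the clear stock to the five concentrations, keeping the renewal, LC-MS verification, and seawater and copper controls. Paling of living tissue that increases with measured concentration would then support sufficiency within 96 hours, whereas falling Fv/Fm alone would indicate photosynthetic stress.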